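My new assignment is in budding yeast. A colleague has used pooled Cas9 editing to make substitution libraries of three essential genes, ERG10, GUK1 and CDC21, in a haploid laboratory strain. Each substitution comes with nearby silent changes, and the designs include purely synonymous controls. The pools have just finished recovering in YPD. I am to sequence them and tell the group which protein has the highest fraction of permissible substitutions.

Finding a variant today won't tell me that it supports growth. A cell with a ruined gene may coast on existing enzyme, and each gene may shed such cells at its own rate. Today's fractions could therefore be inflated unequally, and several percentage points might reverse a close ranking. I need to keep the pools growing until the losses settle in all three.

First, I'll sequence the recovered pools and estimate editing coverage from the fraction of synonymous designs detected. Throughout, a substitution read will count only if it also carries the accompanying silent changes, which screens out sequencing errors.

Next, I'll expand each pool overnight, sample generation zero, and split it into three cultures held at OD600 0.5 or less. Each transfer needs roughly 1,000 edited cells per variant, allowing for a possibly unedited majority. I'll sum log2(final OD/starting OD) over passages and sample at 5, 10 and 15 generations.

The deciding plot is the fraction of edits below about ten reads against generations, at comparable depth per variant. I want one endpoint where every gene's curve is nearly flat. Fifteen generations is a starting guess with limited bacterial support, so I'll continue if any yeast curve is still rising. At that endpoint, I'll divide substitutions present by substitutions designed and report the drop since recovery.

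Longer growth can also remove slow but viable mutants. For variants with at least five starting reads, I'll regress log frequency on generations with inverse Poisson variance weights, then subtract the modal slope. Survivors with strongly negative values get flagged as impaired or still disappearing.

Finally, I'll check that catalytic-residue substitutions are depleted and that independently built libraries agree. Any surprising survivor gets rebuilt individually before I call it functional.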